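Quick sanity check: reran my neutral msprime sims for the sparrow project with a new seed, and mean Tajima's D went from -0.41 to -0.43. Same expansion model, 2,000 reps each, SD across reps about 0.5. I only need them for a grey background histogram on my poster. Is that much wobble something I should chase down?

No, that's ordinary Monte Carlo noise. With an SD of 0.5 and 2,000 replicates, the standard error of each mean is about 0.011, and that of the difference between two runs is about 0.016. Your shift of 0.02 is roughly 1.3 standard errors, so you'd see one at least that large about one time in five.

The two histograms will look practically identical on a poster. Use either run, or pool them for a slightly smoother background, and save the seeds and msprime version with the script so you can regenerate the figure.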